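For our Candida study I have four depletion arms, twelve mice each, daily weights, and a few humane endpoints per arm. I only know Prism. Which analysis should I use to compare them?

Use Prism's mixed-effects model, which handles missing weights. Enter percent of starting weight in a Grouped table, with days as rows, arms as columns and one subcolumn per mouse. Omit day 0, since everyone is at 100%, and leave cells blank after euthanasia. Choose two-way ANOVA (or mixed model) with repeated measures and the Geisser-Greenhouse correction. Look at the arm and arm-by-time effects, then use Dunnett's test against your control, or Tukey's for all pairs.

Analyze humane endpoints with Kaplan-Meier curves and log-rank tests, correcting for pairwise comparisons. With so few events, only large differences will show.

Losing the sickest mice flatters late averages, so plot individual curves too. As a cross-check, compare each mouse's maximum weight loss by Kruskal-Wallis with Dunn's test.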